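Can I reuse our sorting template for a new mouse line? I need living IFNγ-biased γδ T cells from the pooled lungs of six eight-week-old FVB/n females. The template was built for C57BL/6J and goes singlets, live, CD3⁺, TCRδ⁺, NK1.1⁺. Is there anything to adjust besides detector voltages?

**Best answer:** Your last gate would probably enrich the wrong cells. NK1.1 tracks the CD27⁺, IFNγ-biased subset in C57BL/6J, whereas in FVB/n lung it favors the CD27⁻, IL-17-biased one.

Stimulate spare lung cells for three hours with PMA, ionomycin and brefeldin A, and stain both markers plus IFNγ and IL-17A. Look for proportionally more IFNγ producers and fewer IL-17A producers than among γδ T cells overall. CD27 sorting has no established purity or recovery in FVB/n, but if CD27 alone passes, take the CD27⁺ cells and delete the NK1.1 gate.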